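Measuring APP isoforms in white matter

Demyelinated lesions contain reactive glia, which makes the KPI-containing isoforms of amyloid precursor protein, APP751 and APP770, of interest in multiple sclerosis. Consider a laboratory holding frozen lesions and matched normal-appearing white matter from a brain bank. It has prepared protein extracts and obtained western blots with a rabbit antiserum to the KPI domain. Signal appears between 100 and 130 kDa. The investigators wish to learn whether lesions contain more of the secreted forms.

An antibody to a domain reports any protein bearing that domain, so total signal in this interval can overstate secreted APP. In human cortex, anti-KPI can reveal an additional band near 100 kDa that is unreactive with cleavage-specific sAPPα and sAPPβ antibodies. Immature APP and the related protein APLP2 are both candidates. This observation has a narrow basis, and the band may be absent from white matter or with another antiserum.

The analysis therefore begins with band assignment. Spare extract is resolved on a 7.5% gel and probed simultaneously with rabbit anti-KPI and mouse anti-sAPPα, each in its own fluorescence channel. A rabbit anti-sAPPβ requires parallel lanes. The band to measure is the KPI band superimposed on the upper sAPPα band, and its position is recorded against the ladder. The lower sAPPα band represents APP695, which lacks KPI and cannot authenticate a neighbouring signal.

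Next, a close-fitting box of fixed dimensions is placed on the assigned band. Its lower boundary lies at the intensity minimum above any 100 kDa band, and background is sampled clear of both. The lower band is tabulated separately as unidentified. Rules for poorly resolved lanes are fixed while samples remain coded, and box placement is verified on each co-probed membrane.

After normalisation for loading, the value is reported as APP-KPI immunoreactivity. It may pool sAPPα, sAPPβ and full-length APP, since cleavage removes just 5–10 kDa and glycosylation also alters mobility. APP751 and APP770 overlap as well.

The word "secreted" requires further evidence. Detergent extracts retain full-length APP even after ultracentrifugation. Detergent-free, high-speed supernatants should be enriched for secreted forms, but must be tested with an antibody to the intracellular C-terminus. Unless full-length protein is excluded, secreted forms are measured from the upper band of each cleavage-specific antibody. Any claimed increase in lesions should appear with such an antibody, and no blot establishes which cells produced it.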